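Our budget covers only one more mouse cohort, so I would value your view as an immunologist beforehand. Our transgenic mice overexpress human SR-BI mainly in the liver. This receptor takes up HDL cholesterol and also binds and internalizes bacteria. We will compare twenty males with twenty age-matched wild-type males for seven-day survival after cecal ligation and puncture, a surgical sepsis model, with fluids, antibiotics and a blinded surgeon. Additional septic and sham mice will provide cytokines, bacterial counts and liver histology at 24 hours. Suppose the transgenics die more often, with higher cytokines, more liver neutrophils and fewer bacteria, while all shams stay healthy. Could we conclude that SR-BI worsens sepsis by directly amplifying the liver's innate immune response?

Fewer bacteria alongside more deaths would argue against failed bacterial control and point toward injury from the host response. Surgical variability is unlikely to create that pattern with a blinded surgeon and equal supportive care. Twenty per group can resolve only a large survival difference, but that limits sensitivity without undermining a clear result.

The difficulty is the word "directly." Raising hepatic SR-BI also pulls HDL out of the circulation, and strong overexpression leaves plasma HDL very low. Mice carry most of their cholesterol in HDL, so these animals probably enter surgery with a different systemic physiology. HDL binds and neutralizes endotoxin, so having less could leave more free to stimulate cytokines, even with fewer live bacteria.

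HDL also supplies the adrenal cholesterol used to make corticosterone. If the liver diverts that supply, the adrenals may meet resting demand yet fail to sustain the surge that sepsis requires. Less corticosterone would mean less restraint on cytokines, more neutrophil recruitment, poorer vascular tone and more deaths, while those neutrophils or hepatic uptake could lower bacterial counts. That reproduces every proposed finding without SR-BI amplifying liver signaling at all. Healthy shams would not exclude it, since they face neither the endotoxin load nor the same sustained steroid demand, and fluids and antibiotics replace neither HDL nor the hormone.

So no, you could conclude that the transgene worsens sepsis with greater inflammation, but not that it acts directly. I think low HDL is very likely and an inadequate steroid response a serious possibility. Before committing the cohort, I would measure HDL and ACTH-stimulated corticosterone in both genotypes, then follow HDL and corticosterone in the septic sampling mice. A low hormone level would still not show that the shortage kills, so I need a replacement test. What should treated transgenics be compared with? Treated wild-types alone would not do. Steroids also suppress host defense, so the gap might close because the controls fare worse, while a remaining gap could conceal a substantial partial rescue. Each genotype needs its own vehicle arm. Dividing the present cohort would leave ten per arm, enough to reveal only a very large effect.

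I would therefore withhold the direct claim and randomize each genotype to steroid replacement or vehicle, moving as many animals into those four arms as the budget allows. Compare septic corticosterone between genotypes, since a rise above sham levels can still be inadequate. Lower corticosterone together with better survival in treated than in vehicle transgenics would support an adrenal contribution. I am confident that the original design cannot separate these explanations, but a failed rescue in small groups would be weak evidence, and lost endotoxin neutralization would remain possible.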